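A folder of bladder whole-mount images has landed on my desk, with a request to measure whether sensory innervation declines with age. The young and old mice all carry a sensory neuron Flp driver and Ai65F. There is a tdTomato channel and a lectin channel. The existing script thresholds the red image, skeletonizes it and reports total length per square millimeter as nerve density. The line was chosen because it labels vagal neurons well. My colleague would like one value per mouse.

The script will count any red branch as nerve. That troubles me because Ai65F can produce genuine tdTomato in bladder vessels without Flp, as it can in trachea and gut. A vascular change with age could then pass for nerve loss, and raising the threshold would sacrifice thin axons.

I need reporter-only bladders at both ages, matched for reporter copies and acquisition, and I will run them through the same script. The evidence for this background is only qualitative, so I cannot borrow a correction factor. Meanwhile, I will treat red, lectin-positive vessel walls as probable background, with no appeal to developmental driver activity. If the controls agree, I will exclude those walls while keeping Flp-dependent fibers running beside them.

Good vagal labeling also does not guarantee coverage of the dorsal root ganglia supplying the bladder, where most target neurons might be dark. I will ask for in situ counts there and divide labeled, transcript-positive neurons by all transcript-positive neurons. Until then, my column heading will be "labeled fiber density."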